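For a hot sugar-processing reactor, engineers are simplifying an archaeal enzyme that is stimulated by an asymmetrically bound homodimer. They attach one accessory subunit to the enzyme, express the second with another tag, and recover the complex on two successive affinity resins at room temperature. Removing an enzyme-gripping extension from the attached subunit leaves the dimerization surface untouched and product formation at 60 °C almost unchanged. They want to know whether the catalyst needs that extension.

Start with what the assay adds up. Every enzyme-containing species makes product, so at a fixed substrate concentration

rate = Σ kᵢcᵢ,

where cᵢ is each species' concentration and kᵢ its apparent turnover rate. Dividing by total enzyme gives the designed complex's turnover only when that complex accounts for essentially all the enzyme.

Call the shortened fusion F and the unaltered second subunit U. The resins select FU, but nothing obliges it to persist. If the extension's grip on the enzyme stabilized the assembly, its loss can favor

2 FU → F₂ + U₂.

U₂ is the natural accessory dimer, complete with both extensions. The sum becomes

rate = k₁[FU] + k₂[F₂] + any stimulation by U₂.

The last term can offset a poor k₁, so unchanged output cannot show that the extension is expendable. The procedure follows from needing to exclude the extra terms.

1. Establish references by making the original complex, both single deletions and the double deletion, plus enzyme-only and unattached mixtures.
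2. Since U₂ has two tags, it leaves the second, U-binding resin late. Inspect early and late fractions by gel, keeping early ones with equimolar F and U.
3. Since rearrangement can recur, gel-filter cold and assay promptly, without assuming that cold prevents it.
4. Most importantly, since the relevant concentrations are those at 60 °C, analyze every construct there by size exclusion with multiangle light scattering, using reaction buffer and heat-rated equipment. Look for U₂ and masses approaching twice that of FU. Flexible extensions make retention alone misleading.
5. Compare binding and turnover with the references. Conflicting readouts, or behavior like the unattached wild-type mixture, suggest extra terms.
6. Judge the extension only from constructs that stay one correctly sized species without trading subunits. Other rates, including low ones, belong to mixtures.

The stimulation term is a hypothesis whose size depends on the system. Adding graded amounts of U₂ to the double deletion tests whether it could matter.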